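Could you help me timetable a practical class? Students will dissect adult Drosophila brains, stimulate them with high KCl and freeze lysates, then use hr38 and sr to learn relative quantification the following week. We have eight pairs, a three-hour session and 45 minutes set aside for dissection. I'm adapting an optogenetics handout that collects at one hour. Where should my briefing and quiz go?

Their placement hangs on the incubation, and you've changed the stimulus while keeping the old waiting time. Whenever a slow process gets only the time that a fast one needs, it can appear not to work at all. Toxoplasma researchers meet this when drug-treated parasites are alive but haven't yet cleared visible patches in their host cells by counting day.

Your students could similarly write off responsive brains. KCl turns these genes on later than optogenetic firing does, though we don't know why. After an hour, hr38 moves by about 1.3 cycles and sr by about 0.6, which beginners' pipetting could easily obscure.

Build the session around a 90-minute incubation. Allow 15 minutes for the briefing and 45 for dissection, start KCl at minute 60, and lyse at minute 150. The quiz fits into the wait, and half an hour remains for freezing and clearing up. Prepare saline with 85–90 mM KCl and correspondingly less NaCl, and include fresh and time-matched saline controls. The timing rests on limited evidence, so rehearse it once, using hr38 at 90 minutes as your main marker.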